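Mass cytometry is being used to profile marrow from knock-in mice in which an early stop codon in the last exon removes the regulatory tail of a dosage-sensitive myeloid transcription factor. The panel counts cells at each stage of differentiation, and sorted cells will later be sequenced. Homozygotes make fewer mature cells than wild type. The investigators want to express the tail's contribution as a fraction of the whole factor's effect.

As a rough model, let activity be A = aP, where a is activity per molecule and P is abundance, both relative to wild type. We want to learn about a, but cell counts reflect A. The comparison isolates a only when P is near one.

Two gene copies do not guarantee this. If the tail helps repress its own gene, removing it can push P to two or three. Activity then falls less than a does, and even a conspicuous defect understates the loss. Removing one mutant copy lowers P without altering a. Feedback may prevent exact halving, so P must be measured. The procedure follows from this.

1. Obtain a null allele at the start. Mate Δ/+ with +/− for one quarter each of Δ/−, +/−, Δ/+ and +/+. Breed Δ/Δ alongside, plus complete-loss animals, conditional if necessary.

2. Add a metal-tagged antibody against a retained region and gate matched stages. Signal is approximately S = b + kP. Nulls give b and wild type gives b + k, so R = (mutant − null)/(wild type − null) estimates P. Use intensities on the linear scale.

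3. Before sequencing, select Δ/Δ or Δ/−, whichever has R closer to one, for the main contrast with +/+. If one copy undershoots, also compare Δ/− with +/−.

4. Count cells in both mutants. Compensation predicts lower R and a greater defect in Δ/−, while +/− stays near normal. If R remains above one, the defect may still be understated.

5. Check stage before dividing the mutant effect by the null effect, because earlier arrest in nulls inflates the denominator. Sort without markers the factor regulates, compare global profiles, and list genes altered only in nulls separately.

The support comes from a single factor, with autorepression inferred, and some readouts may ignore dosage. Measure each new allele. Increased mRNA alongside protein suggests feedback, while unchanged protein means homozygotes suffice.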